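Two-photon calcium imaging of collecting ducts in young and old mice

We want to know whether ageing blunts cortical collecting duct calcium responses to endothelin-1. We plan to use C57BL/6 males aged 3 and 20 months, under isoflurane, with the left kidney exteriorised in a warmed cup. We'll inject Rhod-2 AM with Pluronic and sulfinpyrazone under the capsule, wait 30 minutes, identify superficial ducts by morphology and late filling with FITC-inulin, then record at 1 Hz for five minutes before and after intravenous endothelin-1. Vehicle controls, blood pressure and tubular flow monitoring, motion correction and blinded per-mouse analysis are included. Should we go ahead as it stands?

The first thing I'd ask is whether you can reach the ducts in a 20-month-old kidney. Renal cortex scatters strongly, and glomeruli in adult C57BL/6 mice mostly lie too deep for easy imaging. Some collecting ducts run close enough to the surface to image, but seeing them and loading them are separate problems. If they take up no dye, both ages will look unresponsive, and vehicle traces won't tell you why.

Whether they do can't be worked out from anatomy. It has been found experimentally that Rhod-2 AM placed under the capsule loads proximal tubules and barely marks collecting ducts, and that sulfinpyrazone doesn't rescue this. The evidence is thin and the cause uncertain, but the risk is too large for an aged cohort.

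So no, change the route first. Infuse the dye by micropuncture into a distal tubule or nearby interstitium, then confirm in pilot mice that the ducts' own cytoplasm brightens and responds to local ATP.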